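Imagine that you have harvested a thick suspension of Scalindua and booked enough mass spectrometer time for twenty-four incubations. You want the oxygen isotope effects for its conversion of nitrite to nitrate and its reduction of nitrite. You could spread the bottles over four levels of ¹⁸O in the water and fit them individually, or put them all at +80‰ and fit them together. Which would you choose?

The usual instinct is to replicate one water heavily, but that cannot show whether your answer depends on the water. Here it does. Across roughly 120‰ of label, the fitted oxidation effect falls about 8‰, pulling the calculated nitrate term along, while the reduction effect rises about 5‰.

So take four levels, split your suspension across them, and fit each bottle with an exchange term. Plotting against water δ¹⁸O lets you see the drift, though it won't remove it. Merge only well-constrained estimates that agree and aren't just your priors. Failing that, give every water's result and carry the spread as uncertainty.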